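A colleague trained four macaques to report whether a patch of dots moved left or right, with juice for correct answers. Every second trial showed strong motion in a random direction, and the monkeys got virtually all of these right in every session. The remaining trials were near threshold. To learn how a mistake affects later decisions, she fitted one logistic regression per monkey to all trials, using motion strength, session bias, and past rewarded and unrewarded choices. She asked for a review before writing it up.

The analysis can stand. Pooling misleads when animals spend stretches ignoring the stimulus and favouring one side, because those stretches supply many errors and can make switching look like repetition. Such data need a latent-state model to separate the trials first. Here, however, a monkey stuck on one side would fail about half of the strong-motion trials, which came every second trial and were virtually never missed. Her errors therefore come from attentive animals facing hard decisions. She should report the pooled weights with intervals, reading negative error weights as switching.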